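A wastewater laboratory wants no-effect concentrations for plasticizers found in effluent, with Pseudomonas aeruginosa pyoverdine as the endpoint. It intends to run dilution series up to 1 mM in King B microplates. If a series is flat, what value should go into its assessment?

A no-effect concentration derives from treated output divided by control output, so it inherits that ratio's dependence on culture conditions. For a P. aeruginosa strain, some plasticizers leave the ratio unchanged in King B plates but bring it to roughly 0.2–0.8 at 1 mM in M9 succinate flasks. A flat plate series therefore cannot clear 1 mM generally.

Repeat that dose in shaken, one-tenth-filled M9 succinate flasks, comparing blanked supernatant A405/culture A580 with solvent controls. If nothing changes, report no detectable effect under those conditions. If output falls, derive the value from a flask dilution series.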